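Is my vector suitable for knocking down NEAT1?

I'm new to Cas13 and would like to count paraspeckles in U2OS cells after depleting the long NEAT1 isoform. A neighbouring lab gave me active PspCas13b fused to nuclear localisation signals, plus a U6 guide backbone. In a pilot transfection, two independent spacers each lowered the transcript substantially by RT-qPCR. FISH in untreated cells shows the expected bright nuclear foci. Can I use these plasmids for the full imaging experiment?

Best answer: Guides transcribed from U6 accumulate mainly in the nucleus. That limits Cas13, including Cas13b, when the job is cytoplasmic, such as shielding a miRNA site or stopping translation. In those cases you would move the guide into a U1 cassette to get it capped and exported.

Your FISH puts NEAT1 in the nucleus, and your enzyme is directed there too. The guides are already where you need them, so keep both plasmids. Image cells with each spacer separately, include a non-targeting U6 control, and confirm knockdown in the same transfections you use for counting.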